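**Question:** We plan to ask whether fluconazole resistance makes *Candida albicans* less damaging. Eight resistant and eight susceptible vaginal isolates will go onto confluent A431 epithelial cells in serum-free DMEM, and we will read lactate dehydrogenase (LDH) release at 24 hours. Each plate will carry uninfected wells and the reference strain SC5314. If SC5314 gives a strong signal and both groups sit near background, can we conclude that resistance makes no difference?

**Best answer:** Most people would suspect a dead LDH reagent, but a strong SC5314 signal on the same plate would exclude that.

I'd worry more that strains of different origins all get one medium. A common condition flatters whichever candidate it happens to suit and understates the rest. In cell reprogramming, a recipe used to turn fibroblasts into dopamine neurons yields few from glial progenitors, possibly because they need less chemical prompting. They look like poor material until the medium is changed.

Your DMEM suits the epithelium and the unusually filamentous SC5314. Damage requires hyphae and their toxin, candidalysin, so if the medium holds back hyphae in both clinical groups, a real difference between them could vanish. You couldn't conclude anything about resistance.

Most vaginal isolates do filament poorly in serum-free DMEM, and they may cause no reproducible damage even while the reference works. Infect in serum-free, phenol red-free RPMI-1640 instead. Serum-starve the monolayers overnight in RPMI, add one yeast per 100 epithelial cells, and incubate for 24 hours at 37°C in 5% CO₂. Expect roughly 10–30% of the reference's damage. Before comparing your groups, confirm with a few isolates that hyphae form and LDH reproducibly exceeds background.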